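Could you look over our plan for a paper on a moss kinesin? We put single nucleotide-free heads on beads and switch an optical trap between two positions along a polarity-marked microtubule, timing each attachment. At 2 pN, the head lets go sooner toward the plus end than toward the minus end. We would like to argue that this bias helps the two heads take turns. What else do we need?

Writing this up now could credit the kinesin with a bias created by the trap's jump. A bond's lifetime can depend on how the load arrived, possibly because sudden loading alters it, though evidence beyond one dynein fragment is lacking.

Check yours by parking the trap and sweeping the stage to load at 5–6 pN/s. Use attachments that start unloaded. At each force, multiply the measured loading rate by the rupture-force probability density and divide by the fraction still bound. Compare these release rates with your existing ones, direction by direction, and report any mismatch as protocol dependence.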